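Two carbon NMR signals appear where you expected one. That can happen when you link pure amino esters through a sulfamide using heat and excess base. The base probably pulls protons off the stereocentres and lets them return on either side, leaving you a mixture of isomers.

Now consider a mass spectrometer examining a bacterial surfactant with a single sugar. It can report a little of the two-sugar version, probably because loose sugar joins intact molecules in the ion source. In both cases, conditions chosen for one task seem also to remodel the molecule.

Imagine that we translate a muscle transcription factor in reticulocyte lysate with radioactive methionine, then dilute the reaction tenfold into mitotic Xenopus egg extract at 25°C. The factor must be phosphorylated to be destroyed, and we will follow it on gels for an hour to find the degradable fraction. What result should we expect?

Ask where our molecule meets more chemistry than we need, since that is where extra forms arise. The lysate is our hot flask or ion source, its kinases supply the side reaction, and phosphorylated protein is the unplanned product.

No analogy tells you what those phosphates will do. We know from one muscle factor that a moderate number brings destruction, while many more give protection. If ours is alike, expect degradation with a stubborn, slow band left over. We would underestimate the degradable fraction, because phosphorylation during translation helps molecules reach safety sooner.

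Fortunately, we can take phosphates off again. Keep one portion as it is, and incubate another with bead-bound alkaline phosphatase for 30 minutes at 37°C. Send both through desalting spin columns, which hold back the beads. Then compare them in the same extract, with equal lysate and similar counts. If this bias is operating, the treated portion should climb the gel later and disappear more completely.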